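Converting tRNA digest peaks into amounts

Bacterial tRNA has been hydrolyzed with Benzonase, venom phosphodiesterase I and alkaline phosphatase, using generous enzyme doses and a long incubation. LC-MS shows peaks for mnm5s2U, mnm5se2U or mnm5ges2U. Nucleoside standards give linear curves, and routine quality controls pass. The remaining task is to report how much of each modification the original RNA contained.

Likely problem: These enzymes can release part of each target as an unidentified product 154 Da heavier, which a conventional ion list misses. Extensive digestion reduces the resistant dinucleotide with the neighboring uridine to several percent or less, but its cleavage apparently also generates the heavier product. A vanishing dinucleotide therefore does not establish full recovery.

1. Extract all three forms at the [M+H]+ values below, subtracting 2.015 for [M−H]−. Reacquire the data if these masses were not recorded.

| Target | Free | +154 product | Dinucleotide |
|---|---|---|---|
| mnm5s2U | 304.096 | about 458.1 | 610.121 |
| mnm5se2U | 352.041 | about 506.0 | 658.066 |
| mnm5ges2U | 440.221 | about 594.2 | 746.247 |

2. Inspect all retention times, since the forms may elute apart. Begin at ±0.2 for the +154 product, then tighten the window around the measured mass.

3. Accept a candidate only if it has the expected isotope pattern and modified-base fragments and is absent from an enzyme-only blank.

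4. Calculate total = Σ(peak area / that form's response factor). A nucleoside standard calibrates only the free form, so call the total semiquantitative if you assume equal responses.

5. Change enzyme dose and incubation time, and check that the total stays level as the forms shift. Ideally, also digest a known amount of an oligonucleotide bearing the modification. Good recovery of spiked nucleoside says nothing about losses during cleavage.

6. Use ordinary calibration if the extra forms are negligible. If they are substantial and cannot be calibrated, validate another digestion, give the free nucleoside as a lower bound, or report detection only.

Limits: The evidence consists of qualitative negative-mode observations from a single laboratory. The product's structure, origin and abundance are unsettled, so apply no fixed correction. Check other enzyme mixtures separately.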